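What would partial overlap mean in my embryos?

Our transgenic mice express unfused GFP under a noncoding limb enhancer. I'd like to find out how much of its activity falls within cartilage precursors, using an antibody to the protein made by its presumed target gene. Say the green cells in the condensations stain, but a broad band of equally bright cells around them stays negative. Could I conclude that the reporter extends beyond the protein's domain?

You could, and ordinary double-label counting will do. Co-staining misleads when a reporter carries a leftover native fragment and the antibody recognizes the fusion, making green cells positive automatically. An unfused GFP under noncoding control has no such fragment. Your bright but unstained band would also show that the antibody cannot simply be seeing GFP, since those cells contain plenty of it.

Count stained and unstained green cells across the limb sections, give the stained fraction, and conclude that GFP extends beyond the domain of detectable protein at that stage.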